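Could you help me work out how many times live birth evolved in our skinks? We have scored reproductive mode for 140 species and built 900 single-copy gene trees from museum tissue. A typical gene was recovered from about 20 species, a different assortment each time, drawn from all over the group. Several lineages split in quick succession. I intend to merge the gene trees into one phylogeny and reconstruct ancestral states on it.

Settle the phylogeny first, because misplaced species can change your count. Your genes lack about 86% of species. Hybrid weighted ASTRAL, normally preferable with 20–60% scattered absences, can lose to unweighted ASTRAL-III around 80%.

Confirm that recovery ignores clades, since clade-restricted loci favor support-weighted ASTRID. Then give your original gene trees to Asteroid, unweighted ASTER and ASTRAL-III. Asteroid is usually the most accurate of these, while ASTRAL-III can falter beyond 90% missing. Evidence for the reversal is limited, so reconstruct live birth on all three trees and report whether the count changes.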